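Metabolite profiling is used to find natural molecules that reproduce a drug's effect. Investigators usually pursue those that increase most inside treated cells. The active molecule may actually decrease there, possibly because it is exported into a volume of medium too large for easy detection.

Counting macrophages in an inflamed mouse abdomen has a related weakness. Poorly migrating cells can reach ordinary numbers, conceivably because both their coming and their going are slowed. In each case, the contents of a compartment say little about input until removal is known.

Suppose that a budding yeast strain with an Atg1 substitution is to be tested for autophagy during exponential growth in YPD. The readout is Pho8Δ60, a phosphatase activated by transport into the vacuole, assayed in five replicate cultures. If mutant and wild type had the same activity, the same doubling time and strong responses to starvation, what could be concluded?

Once again, contents are being asked to reveal input, although rapid removal can conceal a considerable supply. Vacuolar delivery corresponds to metabolite synthesis or macrophage recruitment. Removal needs no exit here, since growth probably spreads the activated enzyme among ever more cells. Even at identical doubling times, this can sink a real difference into the background, while starved cells, hardly dividing, respond clearly. Declaring the substitution inert could be wrong.

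The result would be inconclusive until repeated with division stopped. Treat both strains with 200 mM hydroxyurea, which arrests them in S phase and leaves the nutrient-sensing kinase TORC1 active. Measure activity per unit protein after four and eight hours. A rise confined to the mutant would support constitutive autophagy. The method rests on one Atg13 allele, but a flat result after arrest would be stronger evidence against induction.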